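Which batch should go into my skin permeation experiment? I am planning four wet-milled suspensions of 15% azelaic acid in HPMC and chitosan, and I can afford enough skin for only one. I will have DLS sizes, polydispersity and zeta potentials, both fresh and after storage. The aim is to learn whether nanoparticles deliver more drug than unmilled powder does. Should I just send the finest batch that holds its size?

Screen all four under a light microscope first, and choose only among those without needles. Azelaic acid in this vehicle can form micron-long needles while DLS, which mainly sees the prevailing nanoparticles, looks fine. Anything finer than about 400 nm usually has them from the outset, and heat during storage spreads the problem to coarser batches. You could spend your skin on a mixture of nanoparticles and large crystals.

Check each batch fresh, then after ten days sealed at room temperature and 40 °C. Shake it up, seal a thin, undiluted film on a slide, and use 200× and 500×. Compare against unmilled suspension and day-zero photographs to identify new growth. Discard batches with needles beyond 2 µm.

For better odds, mill with continuous cooling on 0.45–0.55 mm polystyrene beads at 4000 rpm for 240 minutes, using 3.0% HPMC. Expect bigger particles and ten needle-free days at room temperature, with some failures at 40 °C. Of the batches that pass, send the one with the least DLS drift and easiest redispersion.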